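A polymerase deprived of one nucleotide sometimes runs past its first stopping point to the next. Its RNA can then be exactly as long as one begun further upstream, so anyone mapping start sites by length credits the wrong site.

My plasmid reading has a counterpart. A large DNA circle, once cut open, can migrate with a linear plasmid of similar size, and the pair is counted as one. Both methods ask a single distance to reveal how many things are present.

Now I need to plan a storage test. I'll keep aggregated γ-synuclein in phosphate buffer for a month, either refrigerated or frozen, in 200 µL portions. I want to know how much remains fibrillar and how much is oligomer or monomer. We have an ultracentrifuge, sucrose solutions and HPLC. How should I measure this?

A sucrose gradient alone would give me just one distance too. Dense synuclein oligomers can settle in the fibrils' 50% layer, hidden like the second plasmid. If storage produces them, I'd overstate how well my fibrils keep.

The reading can't supply the fix, but these oligomers are known to stay up during a spin in plain buffer. I'll resuspend without sonicating, save some for total protein, and pellet fibrils at 100,000g for 30 minutes. HPLC of supernatant against total gives fibrils by difference. I'll immediately run that supernatant through 10–50% sucrose at 113,000g for 4 hours, letting fresh monomer mark its own zone and recording everything deeper as oligomer.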